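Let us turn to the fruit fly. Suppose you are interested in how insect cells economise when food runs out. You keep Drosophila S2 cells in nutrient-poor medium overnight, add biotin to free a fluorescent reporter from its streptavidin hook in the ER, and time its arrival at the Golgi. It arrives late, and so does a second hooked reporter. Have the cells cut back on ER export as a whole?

You cannot tell yet. Both reporters must wait for biotin to enter and unhook them, and hunger might slow that step. Two runners held at the same faulty gate will both finish late.

So change the gate. Use a cargo retained by self-aggregating mutant FKBP, and dissolve the aggregates with synthetic FKBP ligand, starting at 50 µM in each culture's own medium. Then remove the gate altogether. Tag the fly's ERGIC-53 counterpart at its native locus and measure how quickly new puncta brighten. That is a proxy, because the protein recycles, and you must check that it works in fly cells.

Run all three assays on fed, briefly starved and overnight-starved cultures. Brief starvation tests whether each can register slowing. Compare starved with fed separately for each assay, using Golgi arrival half-times for released cargoes and initial slopes for the native one.

After prolonged starvation, a hooked reporter can stay late while the other two look normal. We do not know why, or whether flies behave that way. Claim a general cutback only when all three slow.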